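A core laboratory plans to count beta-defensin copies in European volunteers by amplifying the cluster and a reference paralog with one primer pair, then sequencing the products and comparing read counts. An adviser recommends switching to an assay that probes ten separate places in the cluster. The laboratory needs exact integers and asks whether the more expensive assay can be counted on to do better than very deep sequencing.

Start with n copies, of which d fail to amplify because of a primer-site variant. Against a two-copy reference, the calibrated read ratio is (n − d)/2. Doubling it returns n − d. Greater depth only sharpens that estimate, so d = 1 produces a confident answer one too low. This loss is known from a pseudogene-based beta-defensin ratio test in Europeans, and sequencing cannot restore a product that was never made.

Now measure ten separate sites. If one copy is invisible at one site, an idealised average is [9n + (n − 1)]/10 = n − 0.1. The nearest integer is still n.

So yes, the recommended assay, multiplex ligation-dependent probe amplification (MLPA), recovers the missed copy. It still has ordinary measurement noise and needs calibration. Pair the 10 cluster probes with 25 single-copy reference probes, run 30–50 samples per batch with 2-, 4-, 6- and 8-copy DNAs, and cluster at a likelihood threshold of 0.6.

Label any sequencing-only call as copies detected, with one more not excluded, and take the exact counts from MLPA.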